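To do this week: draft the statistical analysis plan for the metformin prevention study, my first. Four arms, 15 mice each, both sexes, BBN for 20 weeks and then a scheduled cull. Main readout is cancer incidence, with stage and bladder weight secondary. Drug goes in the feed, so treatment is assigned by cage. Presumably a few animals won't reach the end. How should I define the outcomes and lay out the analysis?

Build the plan around the cage as the randomized unit, with one primary outcome and one primary comparison. Check cage numbers first: five mice per cage gives only three cages per arm. I'd house two or three per cage and, if possible, use 16 per arm to balance the sexes.

1. Design. Randomize cages within sex, and blind the pathologist.
2. Primary outcome. Define cancer as histologically confirmed bladder carcinoma, including carcinoma in situ, at or before week 20, using a fixed sectioning protocol. Record upper tract tumors separately. If your strain is BALB/c, females tend to develop these instead and often decline before week 20, so plan a separate upper tract analysis and a cull near week 17 for them, confirming site and timing in a pilot.
3. Primary comparison. Assuming a BBN control and three doses, test for dose trend, with Holm-adjusted comparisons against control as secondary. Any arm without BBN is descriptive.
4. Model. Use logistic regression with treatment, sex and a random cage effect, reporting risk differences with 95% confidence intervals. Prespecify a permutation test of whole cages within sex in case it won't fit.
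5. Secondary outcomes. Analyze stage (no cancer, Ta/Tis, T1, T2 or higher) by ordinal regression and log bladder weight by a linear mixed model, using the same terms. Avoid ratios to body weight, which metformin can change. Treat sex interactions as exploratory.
6. Early losses. Necropsy every animal, including both kidneys and ureters. Cancer found early counts as an event for that site. Unreadable tissues and early deaths without cancer at that site have unknown week 20 status, so omit them from the main analysis, then rerun under best and worst case assumptions. Report losses by arm, and add cancer or early death as a sensitivity outcome.
7. Power. Even ignoring cages, 15 versus 15 only detects something like 80% falling to 25% with 80% power. Three per cage with a within-cage correlation of 0.1 reduces your effective number to about 12 before losses. If you expect a modest effect, use fewer, larger arms.

Use the same base diet in every arm, since diet itself may change tumor yield or site. Record food and water intake per cage, because mice that drink less get less BBN, which can look like prevention. Date and lock the plan before randomizing.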